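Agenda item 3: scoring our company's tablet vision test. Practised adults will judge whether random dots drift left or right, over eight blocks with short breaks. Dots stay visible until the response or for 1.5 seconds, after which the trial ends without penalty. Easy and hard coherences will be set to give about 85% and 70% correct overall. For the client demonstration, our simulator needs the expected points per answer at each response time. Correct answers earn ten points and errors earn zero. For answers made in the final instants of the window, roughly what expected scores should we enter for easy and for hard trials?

Multiplying overall accuracy by ten gives 8.5 points for easy trials and 7 for hard ones. Those values hold at every response time in the simplest evidence accumulation model, where signal strength is constant within a condition, time is unlimited, and every answer requires the same amount of evidence. The issue is whether answers at the deadline retain those properties.

Here time is limited, and an unanswered trial earns nothing. An error costs no more than silence, while a blind guess earns five points on average. Waiting for convincing evidence therefore loses its value as 1.5 seconds approaches. Practised adults have ample opportunity to learn this timing and should lower their evidence requirement towards zero, although laboratories report mixed results on whether people actually do. Fatigue across eight blocks may shift overall accuracy, but it does not alter that incentive.

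Longer viewing might seem to favour late answers, since the dots remain visible. That would apply if the experimenter chose the viewing duration. Here observers choose when to stop, so trials yielding strong evidence have already ended. Those remaining have ambiguous evidence or lapses of attention, even at the easy coherence. In the model, the log odds of being correct scale with signal strength multiplied by the evidence required. As that requirement vanishes, both conditions approach 50% and the gap between them closes.

Real observers will not time this perfectly. Someone who kept a fixed requirement and simply reported a current leaning at the deadline would score roughly 65% and 58% in the same simple model. Falling requirements, lapses and outright guesses all pull those figures towards chance.

Enter roughly five points for both easy and hard answers in the final instants. A large drop from 8.5 and 7 is very likely, but the exact endpoint is a model-based forecast, and real scores may sit somewhat above five, particularly on easy trials.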